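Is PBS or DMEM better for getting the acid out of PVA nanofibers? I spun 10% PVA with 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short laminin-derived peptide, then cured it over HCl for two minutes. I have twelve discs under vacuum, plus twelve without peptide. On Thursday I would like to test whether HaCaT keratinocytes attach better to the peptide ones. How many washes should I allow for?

Use neither to begin with. Drop the dry discs into 1 M NaOH and leave them for 12 hours at room temperature. Wear eye protection and gloves, as it is caustic.

Your cure has not anchored the peptide. Starting with PBS or DMEM lets it seep away, leaving two sets of discs that behave alike. Starting with base keeps it there without any coupling chemistry. Give the blanks that bath too, as alkali may change adhesion by itself.

Afterward, use as many DMEM washes as it takes for the pH to stay at that of fresh DMEM. Mount the discs, allow 12 hours under UV and 6 hours in medium at 37 °C, then seed 30,000 to 100,000 cells in 500 µL per well of an eight-well plate. A few hours later, shake at 50 rpm for 10 minutes before counting, or weakly stuck cells will hide the difference.

Nobody has established the mechanism or the best conditions. Check that your peptide survives alkali, and confirm retention with a labeled batch.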